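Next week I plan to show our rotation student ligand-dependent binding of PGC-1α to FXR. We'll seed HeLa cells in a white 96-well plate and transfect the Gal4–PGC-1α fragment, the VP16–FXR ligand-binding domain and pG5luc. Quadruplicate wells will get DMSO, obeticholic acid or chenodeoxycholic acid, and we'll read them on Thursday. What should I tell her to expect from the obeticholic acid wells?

As I've planned it, they should look about like DMSO. It is tempting to count on such a potent agonist, but this pair gives no apparent induction in HeLa cells without added RXR, despite Gal4 providing the anchor to DNA. The signal does appear when RXR goes in with the hybrids. She could easily leave believing that obeticholic acid cannot recruit PGC-1α.

I'll make two master mixes instead. Both will supply 50 ng of reporter and 5 ng of each hybrid per well. One will also have RXR with no Gal4 or VP16 attached, and the other will have an equal amount of empty plasmid. I'll begin at 5 ng of RXR, which is only a guess taken from transactivation assays, and titrate to the least that works.

All three treatments go on both mixes in the same plate, along with wells where empty VP16 replaces FXR in the RXR mix. We'll plot the DMSO baselines as well as the ratios. I'll have her record any FXR-dependent gain as PGC-1α recruitment with RXR present.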